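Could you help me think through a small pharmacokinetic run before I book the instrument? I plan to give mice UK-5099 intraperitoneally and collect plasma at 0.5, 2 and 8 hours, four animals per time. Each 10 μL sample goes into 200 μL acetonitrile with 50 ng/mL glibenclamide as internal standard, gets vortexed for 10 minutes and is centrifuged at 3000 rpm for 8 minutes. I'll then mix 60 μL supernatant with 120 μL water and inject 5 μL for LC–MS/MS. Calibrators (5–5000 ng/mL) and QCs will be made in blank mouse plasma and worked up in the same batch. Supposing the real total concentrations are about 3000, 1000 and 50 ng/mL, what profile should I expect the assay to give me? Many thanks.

I picture a UK-5099 molecule in freshly collected plasma. As a lipophilic acid, it is probably sitting on albumin. Then it meets twenty volumes of acetonitrile, and within seconds the protein unfolds and aggregates. Could the molecule be carried into the pellet? Its binding pocket has gone, the surrounding solvent dissolves it well, and it has ten minutes of vortexing to escape. Its activated double bond could attach to a protein thiol, but additions to this kind of cyanoacrylate are generally reversible, so I wouldn't expect much lasting capture.

Even if some stays behind, a molecule in a plasma calibrator goes through the same experience. To distort the result, recovery would have to differ between dosed and spiked plasma by more than the usual assay tolerance of roughly 15%. I see little reason for that with so much solvent and a shared workup.

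After the spin, the molecule waits in about one-third acetonitrile, which should keep it dissolved and off the walls. I do wonder whether the 63-fold dilution leaves enough to detect. The lowest sample becomes about 0.8 ng/mL, putting 4 pg on the column. That is small, but it is ten times the bottom calibrator, so an acceptable curve leaves ample margin.

I would expect readings close to 3000, 1000 and 50 ng/mL at 0.5, 2 and 8 hours, with roughly 15% analytical error plus variation between animals. These are total concentrations, showing a threefold fall followed by a twentyfold fall. I would book the instrument.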